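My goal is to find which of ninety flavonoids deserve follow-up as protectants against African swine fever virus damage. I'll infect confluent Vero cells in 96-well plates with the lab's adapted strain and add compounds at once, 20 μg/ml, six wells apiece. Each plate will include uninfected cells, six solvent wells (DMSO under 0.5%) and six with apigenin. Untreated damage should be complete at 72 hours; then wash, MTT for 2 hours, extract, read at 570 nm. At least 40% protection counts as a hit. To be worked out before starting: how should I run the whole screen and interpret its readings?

Your test wells differ from the solvent wells in containing a flavonoid, and many flavonoids reduce MTT directly or are coloured, so that contribution would not cancel. However, you wash before adding the dye. Residual compound would have to supply about 40% of a healthy monolayer's signal, which is unlikely after removing a solution of roughly 70 μM. Wash gently and consistently, and inspect hits under the microscope for surviving cells and precipitate.

Scatter is also unlikely to hide useful protection, because complete destruction against an intact monolayer gives a wide window. If the well-to-well standard deviation were roughly 10–15% of that window, the difference between two six-well means would have a standard error of about 6–9 points. Your threshold is over four times that. Scatter would need to be about twice as large to cause much trouble, and each plate's controls will show whether it is.

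The uninfected reference also lacks the compound, so a toxic or metabolically suppressive flavonoid can score low despite inhibiting the virus. That can lose some candidates, but it is acceptable when you are seeking compounds that keep cells alive at this dose.

Run the screen as planned, with matched DMSO in the uninfected wells too. Filling the perimeter with buffer leaves room for your 18 controls and seven compounds, making 13 plates. Confirm complete damage in the solvent wells at 72 hours, then calculate protection within each plate as 100 × (compound − infected solvent)/(uninfected − infected solvent). Use apigenin to check consistency between plates, without defining it as 100%, and repeat plates whose infected and uninfected controls separate poorly. Take compounds at or above 40% as hits and retest borderline ones. Follow hits with a dose series, uninfected toxicity wells, a cell-free MTT check and virus yield titration. A negative means only that no protection was shown at 20 μg/ml.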